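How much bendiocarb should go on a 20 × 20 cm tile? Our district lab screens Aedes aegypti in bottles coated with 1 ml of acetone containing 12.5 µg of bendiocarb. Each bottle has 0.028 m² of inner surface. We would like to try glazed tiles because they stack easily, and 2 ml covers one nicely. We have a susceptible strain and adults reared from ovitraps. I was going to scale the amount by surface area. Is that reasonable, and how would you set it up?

**Best answer:** Yes, scale by area. The time to distrust that conversion is when the insecticide needs the adjuvant MERO, as neonicotinoids and flupyradifurone do. Their potency can fall by one to two orders of magnitude or somewhat more on tiles, making susceptible insects look resistant. For those you would fix the adjuvant first, starting near 2000 ppm, and then test a very wide dilution series. Your coating contains only bendiocarb and acetone, a combination that works about equally well on either surface.

1. Convert the bottle amount to a surface dose. Here, 0.0125 mg divided by 0.028 m² is 0.446 mg/m².
2. Multiply by the tile's area. At 0.04 m², each tile needs about 0.0179 mg, or 17.9 µg.
3. Divide by your 2 ml coating volume to get about 8.9 µg/ml. You can prepare this by making 10 ml of your bottle solution up to 14 ml with acetone.
4. Spread 2 ml evenly over each clean, level tile. Treat control tiles with acetone so that you can spot deaths from handling or contamination.
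5. Use the same timings for every batch, for example an hour of drying, 30 minutes of contact and a mortality count at 24 hours.
6. Expose your susceptible strain on independently coated batches and confirm that essentially all of them die. This checks the conversion for your own species and timings. If several survive, look at the stock, coverage and exposure before interpreting any field result.
7. Test the ovitrap adults with the susceptible strain and your usual bottles in the same session.

Treat the tile dose as a working value for screening, because there are no validated discriminating doses for tiles. Any official statement of resistance should still come from the standard assay. With that understood, go ahead and coat at 8.9 µg/ml.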